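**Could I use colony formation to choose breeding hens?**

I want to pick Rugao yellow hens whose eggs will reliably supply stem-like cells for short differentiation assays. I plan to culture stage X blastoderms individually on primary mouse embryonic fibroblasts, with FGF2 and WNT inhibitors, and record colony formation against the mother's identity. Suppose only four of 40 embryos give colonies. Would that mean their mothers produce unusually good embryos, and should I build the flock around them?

Derive on STO feeders before you select any hens. Four in 40 is about what you should expect on primary mouse embryonic fibroblasts (MEFs), where most of these cells differentiate even with two WNT inhibitors. On the STO mouse fibroblast line, most or all embryos give stem-like colonies. Your result would therefore be no sound basis for rejecting the other mothers. What makes STO better is unknown: MEFs might be unsuitable in general, or only certain preparations might be.

Here is how to proceed.

1. Expose STO to 10 µg/mL mitomycin C for two hours, wash, and freeze. Thaw the cells onto 0.1% gelatin the day before you need them.
2. Prepare avian knockout serum replacement medium with 2 µM IWR-1, 2.5 µM XAV-939 and 4 ng/mL FGF2. Avoid 10 or 20 ng/mL FGF2, as the cells then passage less well.
3. If you would like to keep using your MEFs, pool cells from spare embryos. Seed one embryo's worth per well on each feeder, using this medium and the same live feeder density. Pooling keeps differences among hens out of the comparison.
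4. Score stem-like colonies after two to three days. If STO clearly wins, use it. If both do well, your MEFs are adequate. If both fail, examine the feeder preparation, medium, embryos and handling. Repeat this check if you change breed or medium.
5. For the real derivation, seed each dissociated area pellucida into its own well of a 24-well plate and record its mother.
6. Check pluripotency markers and start your differentiation assays early. After about six passages, growth slows and the cells begin to differentiate by themselves.

On STO, you will probably find that nearly every hen supplies usable embryos. Keep the whole flock for now, and investigate only hens whose embryos repeatedly fail beside successful ones on working STO.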